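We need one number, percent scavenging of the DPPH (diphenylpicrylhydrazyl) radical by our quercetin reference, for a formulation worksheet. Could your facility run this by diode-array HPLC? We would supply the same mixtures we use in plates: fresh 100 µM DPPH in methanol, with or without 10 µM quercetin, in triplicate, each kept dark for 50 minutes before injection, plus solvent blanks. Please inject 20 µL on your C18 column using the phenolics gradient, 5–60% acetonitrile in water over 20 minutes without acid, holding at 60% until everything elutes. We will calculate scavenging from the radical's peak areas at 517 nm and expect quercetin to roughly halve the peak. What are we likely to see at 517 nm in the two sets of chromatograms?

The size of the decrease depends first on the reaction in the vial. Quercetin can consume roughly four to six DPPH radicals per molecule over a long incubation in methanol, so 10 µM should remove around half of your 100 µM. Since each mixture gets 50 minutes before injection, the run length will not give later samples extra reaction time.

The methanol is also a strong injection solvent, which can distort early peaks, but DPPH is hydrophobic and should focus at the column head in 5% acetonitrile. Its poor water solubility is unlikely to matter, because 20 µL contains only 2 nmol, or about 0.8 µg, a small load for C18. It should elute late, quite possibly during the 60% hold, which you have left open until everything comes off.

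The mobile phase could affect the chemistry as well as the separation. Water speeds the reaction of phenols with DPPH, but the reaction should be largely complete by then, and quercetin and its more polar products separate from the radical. The more serious issue is whether the radical itself lasts through that eluent with no quercetin present. Your calculation credits the antioxidant with the difference between two surviving peaks, and with only 2 nmol injected, a very small absolute loss would remove both.

Nothing obvious about water or acetonitrile would lead you to expect this, so here I am relying on what has been observed experimentally. Highly aqueous gradients tend to convert DPPH to its yellow reduced form during the separation, and omitting acid does not prevent it. The loss is tolerable at a few millimolar but can take everything at plate-assay concentrations. There is only limited information on how much it varies between instruments.

The likeliest outcome is thus that both sets resemble the blanks at 517 nm, with at most a trace of radical, and yield no reliable scavenging figure. Injecting DPPH alone at 100 µM and at several concentrations up to 3 mM would confirm this on our column and show where the response becomes usable. Plan on replacing the plate mixtures with about 2.5 mM DPPH, with and without 0.25 mM quercetin, and record those conditions beside the result, since the percentage need not match your plate value.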